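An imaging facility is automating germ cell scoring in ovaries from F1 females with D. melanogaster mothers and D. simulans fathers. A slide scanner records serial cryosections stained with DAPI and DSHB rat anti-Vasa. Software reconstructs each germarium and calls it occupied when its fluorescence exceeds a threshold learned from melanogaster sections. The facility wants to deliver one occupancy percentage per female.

Start with what generates the fluorescence. Approximately, I = B + aM + bS, where B is background, M and S are the amounts of melanogaster and simulans Vasa, and a and b describe the antibody's response to each.

For this monoclonal, b is effectively zero. In hybrid germ cells from the germarium through stage 3, M appears to be below detection. Both signal terms vanish, leaving I ≈ B whether the germarium is occupied or not. No threshold can separate the two cases. Training sections and older hybrid chambers still look convincing because they contain M.

The remedy is to make b positive. Stain with an antibody verified on sectioned germaria of each species, and reset the threshold on hybrid germaria, since S may be small. Check a set of negative calls with alpha-spectrin and Traffic jam, then compute occupied germaria divided by all germaria scored.

The premise that M is absent early has only narrow, qualitative support. Test it by scanning both antibodies together and finding the fraction of cross-reactive positives that the monoclonal misses.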